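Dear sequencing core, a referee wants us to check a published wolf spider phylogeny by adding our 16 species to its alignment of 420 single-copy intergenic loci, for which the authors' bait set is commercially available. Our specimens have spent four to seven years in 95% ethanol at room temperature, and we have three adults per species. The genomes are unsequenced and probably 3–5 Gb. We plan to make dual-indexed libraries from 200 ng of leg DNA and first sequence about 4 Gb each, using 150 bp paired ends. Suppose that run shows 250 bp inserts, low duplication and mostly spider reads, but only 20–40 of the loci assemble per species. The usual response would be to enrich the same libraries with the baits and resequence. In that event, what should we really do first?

I need to know whether 20 to 40 loci signals something that capture cannot fix. Four gigabases over a 3 to 5 Gb genome is only about 0.8 to 1.3 times coverage, and somewhat less once overlapping mates and nonspider reads are discounted. Assembly needs several overlapping reads along a locus, so I would expect most single-copy targets to fail, with a few succeeding by chance. The poor recovery needs no further explanation.

Could years in ethanol at room temperature have ruined the DNA? That was a fair worry beforehand, but 250 bp inserts are well suited to capture, and mostly spider reads rule out overwhelming contamination. Low duplication in a shallow run does not prove that the libraries will withstand deep enrichment. Still, 200 ng represents tens of thousands of haploid genome copies, so even modest conversion should leave plenty of molecules per locus. I see no reason to extract from the other adults.

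Divergence deserves more thought, because intergenic sequence evolves quickly and baits can fail on distant relatives. But these loci were recovered and aligned for a wolf spider phylogeny, we are adding wolf spiders, and hybridisation tolerates appreciable mismatch. Some dropout in the most distant species is possible, but a count already explained by depth is no evidence for it. Large genomes may also lower the on-target fraction, which affects how much sequencing follows capture without undermining the method.

Would simply sequencing deeper be better? Taking 20 times coverage as a typical assembly target, I would need 60 to 100 Gb per species, or roughly 1 to 1.6 Tb in total, to obtain 420 loci for which baits can be bought. Switching markers would defeat the purpose of joining the published alignment.

I am confident that the usual response is right. I would enrich the existing libraries with the authors' baits and resequence them.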